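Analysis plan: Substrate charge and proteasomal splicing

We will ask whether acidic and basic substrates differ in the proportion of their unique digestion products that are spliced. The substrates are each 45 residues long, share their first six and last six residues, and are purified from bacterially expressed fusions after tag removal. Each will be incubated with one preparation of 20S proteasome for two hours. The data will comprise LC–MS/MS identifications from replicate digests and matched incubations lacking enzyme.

The primary outcome will be the overall spliced share for each substrate.

That outcome would be confounded if one group were shorter. Short substrates give proportionally more products retaining an original end, and these are spliced several times as often as internal products. All our substrates have the same length and the same ends, so no length adjustment or separation of product classes is planned. Because they are expressed in bacteria, screening for chemical synthesis deletions is also unnecessary.

We will search all files with identical settings and remove sequences detected without enzyme. For each digest, we will divide the number of unique spliced products by the number of all unique products, then average the replicates for each substrate. We will report the difference between the acidic and basic group means, with a 95% interval obtained by resampling whole substrates within groups.

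Conclusions will concern the diversity of detected sequences at this substrate length. We will not interpret the shares as molar yields or as proportions of HLA-presented peptides.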